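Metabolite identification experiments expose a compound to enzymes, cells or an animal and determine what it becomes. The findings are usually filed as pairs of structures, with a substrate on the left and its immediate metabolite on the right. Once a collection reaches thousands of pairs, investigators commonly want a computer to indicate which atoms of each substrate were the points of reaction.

A quick pass with an arbitrary atom mapper can label atoms that never reacted. The pairs lack co-reactants, and RXNMapper sometimes supplies a new hydroxyl by borrowing an existing carbonyl oxygen. The true site is then accompanied by false ones. Relative to maximum common substructure (MCS) alignment, anticipate some twenty fewer exact answers per hundred and about three times the partly correct ones. Borrowing is the probable cause, although its contribution has not been measured. LocalMapper, also a learned tool, is about as accurate as MCS.

MCS is thus the sensible default. Support for this ranking is limited and does not extend to balanced synthetic reactions, so confirm it on expert-labelled examples. Keep distinct totals for exact, partial and neighbour-only matches, as pooling overlaps can make the worse mapper win. Examine partial matches for borrowed atoms.

Five operations then turn alignments into sites.

1. Put charges and tautomers in standard form, count heavy atoms, and test subgraph containment.
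2. In an addition, the larger metabolite contains the substrate. Select atoms with an extra neighbour, or the carboxyl carbon for carnitine conjugation. Recognise glutathione adducts in advance, because their bond orders may differ, and select the sulfur acceptor.
3. In an elimination, the substrate contains the smaller metabolite. Select the carbon that departs at the cleavage, or the remaining neighbour if a heteroatom departs. Ester hydrolysis is assigned to the carbonyl carbon, or to an inorganic ester's phosphorus or sulfur.
4. All other reactions are complex. Select the halogenated carbon for oxidative dehalogenation. Where skeletons agree fully, select atoms differing in hydrogens or charge. Elsewhere, use a looser MCS to select changed environments. Hydrolysis is assigned to both carbons of an epoxide or to a lactone's carbonyl carbon.
5. Include atoms equivalent by symmetry, and note the deciding rule.

Complex reactions deserve most manual attention, since around one in five may be wrong. Estimate overall accuracy from n = 1.96²p(1−p)/e² randomly drawn pairs, where p is anticipated accuracy and e is the margin. Values of 0.9 and 0.05 require about 140. The procedure is unsuitable for multistep records, several simultaneous transformations and chiral inversions.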